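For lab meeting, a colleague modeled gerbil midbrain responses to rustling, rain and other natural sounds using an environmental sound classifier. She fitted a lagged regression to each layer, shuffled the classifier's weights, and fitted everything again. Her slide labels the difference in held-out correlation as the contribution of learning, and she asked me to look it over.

Shuffling is a common control because it keeps the weight distribution, but it can erase sound information that a never-trained network would carry, which exaggerates learning's contribution. She should construct the classifier afresh with default initialization over several seeds, keeping fixed preprocessing and loading no trained weights or normalization statistics. Its early layers should roughly equal the same lagged regression fitted to the classifier's own input, and a large shortfall makes the control suspect. Once that check passes, her slide should show the trained score minus the freshly initialized score.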